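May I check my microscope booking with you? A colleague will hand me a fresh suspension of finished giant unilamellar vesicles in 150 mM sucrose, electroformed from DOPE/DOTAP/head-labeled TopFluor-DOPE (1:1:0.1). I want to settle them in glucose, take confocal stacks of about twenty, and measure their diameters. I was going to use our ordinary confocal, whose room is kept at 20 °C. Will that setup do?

Yes, the ordinary confocal is the right choice. Temperature matters for this composition while the dried film is swelling into vesicles. At that stage an uncooled chamber gives nothing usable, and the preparation needs three hours at about 3 °C with an increased AC amplitude. You are receiving vesicles that have already formed, and those can be imaged at room temperature, so you have no need for a chilled stage.

Coat the glass of your observation chamber with 1 mg/mL avidin for 10 minutes. Add glucose solution osmotically matched to your colleague's sucrose, gently introduce the suspension, and give it 30 minutes at 20 °C to settle.

You should see bright, ring-like domains and membranes with no visible thermal fluctuations. That is the expected appearance, so keep those vesicles in your sample. Leave the booking as it is, allow half an hour of it for settling, and measure each diameter at the widest section of its stack.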